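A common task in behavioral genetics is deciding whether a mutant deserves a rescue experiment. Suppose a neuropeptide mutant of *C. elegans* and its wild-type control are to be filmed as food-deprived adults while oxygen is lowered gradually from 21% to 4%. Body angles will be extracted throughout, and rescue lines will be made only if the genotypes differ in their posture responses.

Total bending alone could dismiss a useful mutant. In forward-crawling wild type under these conditions, undulation declines and turning grows while the total scarcely moves, so an unresponsive mutant might look normal. Derive eigenworms, the principal components of posture, from wild type and apply them to both genotypes. Reconstruct mean-centered angles from the first two and add back the means to obtain undulation; the rest is turning. Average each mode's summed absolute angles, alongside the total, over each animal's forward crawling before and during the ramp. Proceed to rescue if either mode's response differs between genotypes.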